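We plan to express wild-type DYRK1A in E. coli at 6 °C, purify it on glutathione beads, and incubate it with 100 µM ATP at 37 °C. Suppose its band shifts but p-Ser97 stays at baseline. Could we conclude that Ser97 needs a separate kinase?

That inference assumes that material held back during its maturation can resume where it stopped. In an ordered process, holding back one event may also block an earlier one that it needs, so a negative result can simply reflect the preparation.

Ser97 appears to need previous tyrosine phosphorylation in the activation loop, and your cold expression may suppress that too. Wild type made this way shifts with ATP yet gains no p-Ser97. You would be hunting a second kinase for a site that DYRK1A modifies itself during folding.

Test the question with Y319E or Y319D, which mimics the probable prerequisite. Don't substitute Tyr321, as those acidic mutants aggregate. Express for 24 hours at 6 °C with 1 mM IPTG, purify cold, and run it beside wild type for two hours, with and without ATP. The mutant should start low and gain p-Ser97 with no other kinase added.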